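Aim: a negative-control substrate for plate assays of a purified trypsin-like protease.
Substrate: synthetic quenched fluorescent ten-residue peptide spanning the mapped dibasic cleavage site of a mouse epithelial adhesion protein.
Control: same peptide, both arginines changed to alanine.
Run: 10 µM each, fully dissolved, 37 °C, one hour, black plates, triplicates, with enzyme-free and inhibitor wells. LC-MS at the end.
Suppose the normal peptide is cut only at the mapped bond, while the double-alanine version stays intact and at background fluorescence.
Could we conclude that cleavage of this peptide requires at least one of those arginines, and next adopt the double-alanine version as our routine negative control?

In the well, the normal peptide meets a protease whose specificity pocket favours a basic side chain. An arginine docks, the mapped bond is cut, and the fluorophore separates from its quencher. The alanine version meets the same enzyme for the same hour and stays dark. What else could keep it dark?

It could be unavailable because it has precipitated, since removing two charges can reduce solubility. But both peptides are fully dissolved at 10 µM, and the control is recovered intact for LC-MS. It could be cut without reporting, either because of a faulty fluorophore or because the break falls outside the dye pair. That would still produce fragments, so the mass analysis excludes it as the explanation.

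Might the enzyme have died while the plate was being loaded or warmed? Cleavage of the normal peptide in parallel shows that it was active, and triplicates make a missed addition implausible. The enzyme-free wells account for spontaneous breakdown, while the inhibitor wells and the single mapped cut support the expected proteolytic activity.

How far does the inference reach? Replacing both arginines together cannot tell you which matters, whether either would suffice, or whether lysine could substitute. Nor does it separate direct recognition from an effect on the peptide's shape. Your wording claims none of those things, and it concerns this peptide, so the behaviour of the folded adhesion protein is not at issue. Single substitutions would answer a further question that you do not need settled to choose a control.

Much more enzyme or an overnight incubation might eventually reveal slow cleavage, but a routine control only needs to resist the assay in which it is used, and that is what you would have observed directly.

On those results, you can conclude that cleavage of this peptide requires at least one of the two arginines under these conditions, and adopt the double-alanine version as your routine negative control.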